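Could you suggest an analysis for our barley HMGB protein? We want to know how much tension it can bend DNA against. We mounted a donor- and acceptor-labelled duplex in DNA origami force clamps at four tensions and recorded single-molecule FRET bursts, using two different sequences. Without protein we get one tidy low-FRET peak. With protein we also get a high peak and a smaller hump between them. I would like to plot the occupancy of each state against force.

Before assigning the hump, measure both labelled sequences with HMGB as free duplexes, matching buffer, concentrations and burst selection. Middle density can require protein and origami together, which your protein-free control cannot reveal.

If the hump is absent there but persists across your origami samples, including a cut-spring, zero-force clamp, treat it as background. Give it one fixed Gaussian area in all normalised protein-containing origami histograms, and plot f = A_bent/(A_bent + A_unbent). Counting it as bent flattens the force dependence.

If it appears on free duplexes or tracks force, leave its area free and investigate.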